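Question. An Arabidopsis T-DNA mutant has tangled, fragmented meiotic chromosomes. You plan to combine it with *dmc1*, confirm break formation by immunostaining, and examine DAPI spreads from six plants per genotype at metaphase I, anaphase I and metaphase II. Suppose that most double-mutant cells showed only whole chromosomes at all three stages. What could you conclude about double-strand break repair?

Model answer. The three observations agree, but all precede the step that tests the material most severely. Existing damage can go unseen until such a step, so earlier readings overstate protection however often they are repeated. A thawed protein sample can likewise give a steady light-scattering trace, although centrifugation would show that most of it is already insoluble.

The whole chromosomes are that reassuring trace, and the parting of sister chromatids is the missing centrifugation. Sisters are still joined at their centromeres even at metaphase II. One could conclude that the phenotype is milder, but inferring restored repair might credit cells that are still broken.

Intact-looking univalents can carry damage that appears only when sisters separate, probably because cohesion keeps the fragments aligned. The decision must rest on anaphase II to early telophase II. Score fragments and bridges in roughly 50 such cells per genotype, comparing the double with wild type and both singles. Since break formation will be confirmed, fragmentation near the *dmc1* level would support repair, whereas fragments in nearly every cell would mean that it remains defective. Check seeds per silique too, for full rescue should approach the low fertility of the *dmc1* single mutant.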